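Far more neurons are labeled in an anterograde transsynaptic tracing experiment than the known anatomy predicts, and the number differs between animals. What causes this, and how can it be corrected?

The likeliest cause is excessive or variable tracer expression, which labels cells beyond direct partners. Compare starter cells between animals and run a control lacking the driver or tracer to separate these possibilities:

- If starters vary or appear off target, use a tighter driver or smaller injection, and normalize to starter number.
- If controls show labeling, the reporter or receptor leaks, so choose a quieter insertion or lower its expression.
- If extra cells cluster along starter axons, suspect nonsynaptic transfer and reduce the ligand level or viral titer. In fly synthetic Notch tracing, even synaptically enriched neurexin ligands can label non-partners, so try synaptobrevin or syndecan fusions. This varies between labs, so check against known non-partners.
- If labeling grows with time, suspect accumulation or multistep viral spread. Standardize age and temperature, shorten the interval, or use a monosynaptic system.

Reproducible extras may be real partners, so test them against electron microscopy or by optogenetic stimulation with recording in TTX and 4-AP.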